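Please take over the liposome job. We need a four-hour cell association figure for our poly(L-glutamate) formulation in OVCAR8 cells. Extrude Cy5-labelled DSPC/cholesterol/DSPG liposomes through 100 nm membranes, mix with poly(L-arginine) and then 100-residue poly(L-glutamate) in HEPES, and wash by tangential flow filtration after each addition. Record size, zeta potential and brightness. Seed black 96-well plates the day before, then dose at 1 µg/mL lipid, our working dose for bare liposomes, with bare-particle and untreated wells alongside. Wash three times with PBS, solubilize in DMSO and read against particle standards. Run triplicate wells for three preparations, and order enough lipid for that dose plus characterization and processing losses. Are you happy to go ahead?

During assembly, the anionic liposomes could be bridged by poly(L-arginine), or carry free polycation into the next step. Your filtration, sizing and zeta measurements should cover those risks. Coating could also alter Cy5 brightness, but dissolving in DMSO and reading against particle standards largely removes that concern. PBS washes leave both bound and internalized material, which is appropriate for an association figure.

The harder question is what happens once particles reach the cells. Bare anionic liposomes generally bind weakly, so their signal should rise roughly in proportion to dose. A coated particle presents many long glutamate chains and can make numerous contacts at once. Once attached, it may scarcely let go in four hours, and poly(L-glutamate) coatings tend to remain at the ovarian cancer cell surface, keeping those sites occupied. Would that undermine the figure you need? Filling sites would complicate an affinity estimate, but four-hour association at a stated dose remains a valid measurement either way.

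The borrowed dose would fail if the coating pushed the signal down towards background. That is a risk when chains are densely grafted by one end and stand out as a hydrated brush that hinders cell contact. Your chains are instead adsorbed along their length onto poly(L-arginine), the arrangement that favours association. Since bare liposomes are already readable at this dose, the coated ones should be too, and the bare and untreated wells will show that directly.

I would go ahead as planned at 1 µg/mL and order enough lipid for that dose, characterization and processing losses.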